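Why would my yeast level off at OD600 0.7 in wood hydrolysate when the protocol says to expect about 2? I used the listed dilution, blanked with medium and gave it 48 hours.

Most likely your hydrolysate is more inhibitory than the protocol's, since acetic acid, furans and phenolics vary between batches. Acetic acid is worse at low pH, so adjust to 5.5. Otherwise, suspect too little nitrogen or usable sugar (ordinary Saccharomyces can't use xylose).

First, reread a well mixed sample diluted fivefold, with a matching blank. Plate readers often give half the cuvette value or less, so your growth could be fine.

If it's really low, run four cultures at pH 5.5: unchanged strength, half strength, plus 5 g/L yeast extract, and plus 20 g/L glucose. Include your original medium and a YPD control. Better growth at half strength means inhibitors, while rescue by a supplement shows what's missing.

For stubborn inhibition, preculture in 25% hydrolysate and inoculate more heavily, or detoxify with activated charcoal.

If nothing helps and the medium is dark, try blanking with the culture's own spun supernatant. Some bacteria lighten hydrolysate, making OD read low, though your yeast may not.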